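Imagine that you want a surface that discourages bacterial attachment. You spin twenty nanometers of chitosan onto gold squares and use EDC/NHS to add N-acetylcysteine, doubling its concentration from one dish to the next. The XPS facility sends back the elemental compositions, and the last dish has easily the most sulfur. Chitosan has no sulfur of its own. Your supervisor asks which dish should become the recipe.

Now, ask yourselves where else a thiol could go. It binds gold very well, and your polymer is just lying on that gold. With enough thiol, the polymer apparently gets evicted. That explanation rests on indirect evidence, but you can measure the loss yourselves.

Remember the order in which the warnings arrive. First the film thins and the gold signal grows. Only at higher concentrations do you detect gold-bound sulfur, at 162 electron volts. If you wait for that peak, you will approve damaged coatings.

So hold the reaction near pH 6.5, dry your squares, and take them to the ellipsometer. Compare each with a square that saw only buffer, and read the gold line in your XPS table. Has film been lost? Reject that dish. Is there a 162 peak? Reject that one too.

Only now may you compare sulfur. Multiply the total by the proportion at 164 electron volts, and find the lowest concentration where the answer levels out. Then soak that coating as you would use it, and see whether film and thiol last.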